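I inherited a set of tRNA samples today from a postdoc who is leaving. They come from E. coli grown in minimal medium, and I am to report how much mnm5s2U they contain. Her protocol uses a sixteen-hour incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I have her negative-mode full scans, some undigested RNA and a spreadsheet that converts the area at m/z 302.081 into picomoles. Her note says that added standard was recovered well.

Before I trust the spreadsheet, I need to know whether all the modification ended up at that mass. With these enzymes, some can stay joined to the next uridine, giving 608.106. Sixteen hours may have removed most of that, but cutting it apparently also yields something about 154 Da heavier than the nucleoside. That would sit near 456.1, and her ion list has nothing there. I could have an almost empty dinucleotide trace and still be short.

Does her recovery check help? It doesn't settle this, because the added standard was never part of an RNA chain.

So my first job is to pull all three traces over the full gradient, without assuming that they line up. I'll use ±0.2 around 456.1, since the exact shift is unknown, and close in once I have a measured value. Before believing a peak, I want a sensible isotope envelope, fragments from the modified base and nothing matching it when the enzymes are incubated alone. That probably means new injections.

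Next, the spreadsheet needs three terms added together, each an area divided by the response factor for that species. I only have a factor for the nucleoside. If I reuse it, I must head the column "semiquantitative."

I'll spend the spare RNA on low and high enzyme doses, each with short and long incubations. The proportions may move, but the sum should not. If I can obtain an oligonucleotide with a known mnm5s2U content, I'll digest that too for a true recovery figure.

I won't guess a correction. Only one laboratory's qualitative evidence supports this product, and its structure and yield are unsettled. If both extra forms are trivial here, her calibration will do. If they are appreciable and I can't calibrate them, I'll either validate a different digest, report her values as "at least," or say only that the modification is present.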